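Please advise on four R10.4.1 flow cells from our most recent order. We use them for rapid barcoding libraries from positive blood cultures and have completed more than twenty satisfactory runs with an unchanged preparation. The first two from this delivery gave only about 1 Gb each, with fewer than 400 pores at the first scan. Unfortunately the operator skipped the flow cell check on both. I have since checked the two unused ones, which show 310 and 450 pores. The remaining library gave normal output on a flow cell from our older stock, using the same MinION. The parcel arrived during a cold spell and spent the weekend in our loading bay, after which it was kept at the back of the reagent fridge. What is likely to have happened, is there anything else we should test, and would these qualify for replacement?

The flow cells most likely froze, which irreversibly damages the membranes holding the pores. Low counts in two unused cells, together with normal output from the same library and MinION on older stock, effectively clear your preparation and instrument.

There are three possible origins, in order of likelihood:

- They froze in the loading bay or in transit. Check the delivery time, weekend temperatures and any indicator in the parcel. Arrange for future orders to arrive midweek and be unpacked that day.
- They froze at the back of the fridge. Leave a logger or minimum/maximum thermometer in that spot for 48 hours, looking for 2 to 8 °C. Healthy older stock from the same spot would argue against this. Meanwhile, move other cells to a middle shelf, away from the wall.
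- The batch was faulty, which Oxford Nanopore can investigate from the flow cell IDs.

No further sequencing tests are needed. Photograph any bubbles or leaks over the sensor arrays, and try a control library with any reagents from the same parcel before relying on them.

Replacement prospects differ between the pairs:

- The unused cells are well below the warranty threshold of 800 pores, provided you checked them within the warranty period, normally 12 weeks. Storage outside the recommended conditions could invalidate the claim, however, so replacement is not guaranteed.
- The used cells are unlikely to qualify formally, because the check must precede loading. Ask for goodwill replacements, as their first scans match the unused pair.

Contact support today, since the window for reporting a failed check is short. Send the order number, all four IDs, both check results, the two run reports and the successful comparison run, with a straightforward account of the delivery and storage. Keep the unused cells refrigerated and unloaded in case they want a repeat check or a return.

Run patient samples on checked older stock for now, and check new cells on arrival and again before loading.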